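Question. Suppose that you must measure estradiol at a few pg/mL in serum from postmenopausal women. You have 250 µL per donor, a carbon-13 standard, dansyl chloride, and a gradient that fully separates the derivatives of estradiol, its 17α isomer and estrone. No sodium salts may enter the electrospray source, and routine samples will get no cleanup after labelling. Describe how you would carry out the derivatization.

Model answer. Interference from related steroids is the usual fear, but the gradient already resolves the obvious candidates. The open issue is that a standard ingredient is forbidden and there is little signal to spare. Replacements that fill the same role on paper need not deliver the same conversion, and a standard labelled in the same vial corrects the arithmetic without recovering what was never made.

Carbonate buffer is the excluded ingredient, and DMAP the textbook stand-in. The sparse evidence indicates that DMAP costs about 30% of the dansyl product, so donors with the lowest levels could be reported as unquantifiable. Its success with activated aryl fluorides is no guide to sulfonyl chlorides.

I would use quinuclidine, with which dansylation matches the buffered reaction, perhaps because it deprotonates the phenol more readily. To each dried extract I would add dansyl chloride and quinuclidine free base in acetonitrile, sufficient to neutralize the HCl, and heat at 60 °C for 15 minutes. During development I would raise base and time until the signal stopped growing. Because a plateau can lie at poor conversion, I would also require raw areas close to those of carbonate controls, desalting both sets alike, before setting the quantification limit in serum.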